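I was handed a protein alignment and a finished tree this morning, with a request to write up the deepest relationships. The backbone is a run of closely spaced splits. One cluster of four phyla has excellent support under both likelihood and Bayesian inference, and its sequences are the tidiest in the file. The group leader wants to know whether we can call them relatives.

Above all, I need to rank every sequence by divergence without consulting this tree, and keep reranking as I peel off the fastest. Tidy sequences may look alike only because they have changed little, while their real cousins have been dragged together. Both inference methods can fall for that, and dropping one obvious outlier would leave the moderately fast taxa still pulling.

I'll use two measures. One is the number of unique replacements in almost constant columns. The other is how often a branch captures a random sequence. I'll generate 100, matching the alignment's length and mean composition, and give each its own parsimony search with 20 addition orders. Anything capturing five or more goes, and I measure again. About four cycles should do. That cutoff is a rule of thumb, so late on I'll trust rank order instead. Last, I'll repeat with the slowest member of each surviving phylum.

Could I have guessed the cluster from the ranking alone? If so, especially with the next slowest phylum as sister, I'll write that we cannot separate it from artifact. If it mixes fast and slow, doesn't track function, and survives model and sampling changes, I'll accept it provisionally.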